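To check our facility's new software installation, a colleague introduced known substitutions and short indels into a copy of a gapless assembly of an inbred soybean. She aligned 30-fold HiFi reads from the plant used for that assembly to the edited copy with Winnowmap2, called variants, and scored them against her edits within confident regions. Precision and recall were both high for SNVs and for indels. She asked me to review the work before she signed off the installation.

Her conclusion stands. Confident regions can admit misplaced reads when a plant carries sequence that its reference lacks, and that is when I would question the aligner and trace simulated reads to their origins. Her reads and reference come from one plant and differ only by small edits, so no such sequence is involved. Winnowmap2 and conventional scoring are reasonable here. She should record the software versions, depth and filters, report precision, recall and F1 for each variant type with a description of the test, and sign off.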